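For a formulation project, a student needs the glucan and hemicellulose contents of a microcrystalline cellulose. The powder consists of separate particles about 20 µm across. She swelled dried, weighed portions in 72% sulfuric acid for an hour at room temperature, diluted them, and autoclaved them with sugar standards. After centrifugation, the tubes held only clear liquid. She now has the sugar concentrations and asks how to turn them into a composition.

A measured sugar represents its parent polymer only if that polymer dissolved. This can fail with coarse, agglomerated grades, which may need ball-milling and four hours of swelling. Her powder is fine and unagglomerated, and it left no pellet, so the customary hour stands and the ordinary calculation applies.

Begin with the measured concentration C. Multiplying by any dilution factor D restores the hydrolysate concentration, and multiplying by its volume V gives the sugar mass in the tube. Heating destroys a little sugar, so divide by R, the fractional recovery of the matching standard. Each sugar unit also gained water when it was released, so multiply by a factor a of 0.90 for glucose and mannose or 0.88 for xylose. Dividing by dry sample mass m gives polymer percentage = 100 × C × D × V × a ÷ (R × m).

She should average her replicates, make the routine check that the polymers total nearly 100%, and report glucan, xylan and mannan from the data she already has.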